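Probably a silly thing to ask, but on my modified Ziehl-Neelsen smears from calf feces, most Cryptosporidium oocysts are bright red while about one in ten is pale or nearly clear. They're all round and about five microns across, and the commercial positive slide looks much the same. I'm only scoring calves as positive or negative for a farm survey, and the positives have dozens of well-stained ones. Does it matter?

No, it doesn't matter for your survey. Those pale oocysts are usually called ghosts, and they're a normal feature of modified Ziehl-Neelsen smears because oocysts vary in how well they take up and retain carbol fuchsin. One in ten is unremarkable, the size and shape fit, and your commercial control looks the same. A calf with dozens of bright red oocysts is positive, so keep staining as you are.

The only time to look harder is when a smear shows ghosts with no convincing red oocysts. Stain a second smear before scoring that calf, and use an antigen test or immunofluorescence if it's still doubtful. Otherwise, include the positive slide in each batch and examine the same number of fields before calling anything negative.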